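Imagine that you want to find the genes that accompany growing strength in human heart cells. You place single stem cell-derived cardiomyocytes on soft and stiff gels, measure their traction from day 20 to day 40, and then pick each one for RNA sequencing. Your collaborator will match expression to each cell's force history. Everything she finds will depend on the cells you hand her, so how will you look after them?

Leave them in their purification medium right through replating to day 40. That means glucose-free RPMI 1640, glutamine, B27 with insulin and 4 mM sodium DL-lactate, replaced every two days. You will want to give the glucose back, and on day 20 you would be rewarded with larger, stronger cells. But those cells tend to fade and die sooner, especially on stiff gels, so her gene list could end up describing decline. Results are mixed across labs, so try both media for the full span, on both gels, before you pay for sequencing.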